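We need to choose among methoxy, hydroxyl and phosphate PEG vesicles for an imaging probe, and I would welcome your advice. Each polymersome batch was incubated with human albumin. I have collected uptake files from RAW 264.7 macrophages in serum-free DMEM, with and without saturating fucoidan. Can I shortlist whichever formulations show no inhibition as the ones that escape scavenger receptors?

That rule could select a vesicle the receptors recognize. Saturating fucoidan drives up protein-free polymersome uptake in these cells across all three surfaces, so an unchanged signal can reflect stimulation offsetting inhibition.

Rerun each chemistry in four serum-free arms: bare and albumin-coated, each with vehicle or fucoidan. Calculate background-subtracted fucoidan/vehicle fluorescence ratios within replicates, and compare each coated ratio with its own bare counterpart. When the bare ratio exceeds one, a coated ratio near one leaves blockade possible, and one below it supports recognition. Similarly elevated ratios show no sign of recognition.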